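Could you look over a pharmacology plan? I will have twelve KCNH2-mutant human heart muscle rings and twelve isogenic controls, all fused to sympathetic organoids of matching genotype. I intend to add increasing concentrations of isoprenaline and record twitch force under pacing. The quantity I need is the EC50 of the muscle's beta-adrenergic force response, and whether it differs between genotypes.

Isoprenaline suits this job. It becomes misleading when someone uses it to ask whether sympathetic input triggers irregular beating in innervated KCNH2-mutant tissue, since it misses the irregularity that nicotine under atropine brings out. Your endpoint is the muscle's own beta-receptor response, and a known concentration of a beta agonist measures that directly. Stimulating neurons would release an unknown amount of transmitter and could not supply this EC50.

Keep bath calcium and pacing conditions consistent, and confirm that the rings follow the pacing throughout. Record baseline force, then let each addition reach a steady response before making the next. Continue until force plateaus.

For each ring, fit F = F0 + (Fmax − F0) × C^n / (EC50^n + C^n), where C is concentration, F0 is baseline force, Fmax is plateau force and n is the Hill slope. Compare log EC50 between genotypes, using one estimate per ring, and report the maximal force increase alongside it.

Go ahead with the isoprenaline series as planned.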